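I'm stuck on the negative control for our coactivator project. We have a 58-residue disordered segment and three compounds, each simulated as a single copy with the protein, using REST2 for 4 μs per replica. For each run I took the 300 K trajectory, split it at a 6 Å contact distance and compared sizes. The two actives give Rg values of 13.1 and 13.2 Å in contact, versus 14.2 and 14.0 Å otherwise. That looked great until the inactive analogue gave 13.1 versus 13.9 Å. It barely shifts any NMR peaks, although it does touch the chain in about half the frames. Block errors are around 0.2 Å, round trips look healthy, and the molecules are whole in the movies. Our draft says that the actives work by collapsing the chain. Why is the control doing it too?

Most likely the split itself creates the drop. Unbound frames can be more expanded than the ligand-free (apo) protein even when runs look converged, possibly because any sticky molecule captures compact conformations and leaves extended ones behind. The drops of 1.1, 0.8 and 0.8 Å are indistinguishable, with errors near 0.3 Å each, so I'd remove the claim that collapse explains activity.

- Run apo with matching force field, box, ladder and length. An Rg near 13.1 Å means no detectable compaction on binding, while one near 14 Å suggests nonspecific compaction. Compare each whole, unsplit trajectory with apo for the net effect.
- Calculate the ligand concentration in your box. It is probably millimolar, so frequent contact can coexist with negligible binding at NMR concentrations. If it can't, suspect overly sticky parameters.
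- Repeat the split at 4 to 4.5 Å with periodic distances, since 6 Å counts glancing encounters.

Then compare bound fractions and residue contacts with the NMR shifts, which may separate the actives. If the segment is transiently helical, map Rg against helicity for bound and apo ensembles, since compact helical states may gain population at unchanged mean Rg. If nothing separates them, test compaction directly by SAXS or diffusion NMR with all three compounds.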